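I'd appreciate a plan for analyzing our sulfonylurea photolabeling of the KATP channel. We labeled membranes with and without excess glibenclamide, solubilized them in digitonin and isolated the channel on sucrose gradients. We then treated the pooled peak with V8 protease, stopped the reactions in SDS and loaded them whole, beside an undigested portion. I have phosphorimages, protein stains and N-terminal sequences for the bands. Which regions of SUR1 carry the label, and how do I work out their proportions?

You can work directly from the gels you have. A gradient peak can misrepresent labeling when the protein is cut before the spin, because a loosened domain may separate in detergent and remain in the upper fractions. Your channel went through the gradient uncut, and everything the protease produced went onto the gel. There is no reason to search the other fractions for those products.

1. Match the loading, then subtract each band's signal with glibenclamide from its signal without.
2. Place the bands on SUR1 using their N-termini and apparent sizes, grouping precursors with their products.
3. Divide each region's competable signal by the total for all SUR1 fragments. Report separately any precursor that spans several regions.
4. Compare that total with the undigested lane, since very small peptides can run off a gel.
5. Use overlapping unlabeled fragments to narrow each labeled region, treating ends estimated from mobility as approximate.

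Present the results as shares of incorporated label. Crosslinking efficiency varies with local chemistry, so they give neither affinities nor the number of sites.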